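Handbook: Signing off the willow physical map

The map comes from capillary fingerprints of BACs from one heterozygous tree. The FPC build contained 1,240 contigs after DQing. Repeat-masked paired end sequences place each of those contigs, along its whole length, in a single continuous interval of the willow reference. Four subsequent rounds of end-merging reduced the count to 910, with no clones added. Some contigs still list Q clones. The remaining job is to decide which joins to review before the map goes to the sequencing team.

Review the end-merges as usual, beginning with the weakest.

That approach is inadequate when the starting contigs are unverified. False joins with strong band sharing can form in the initial build and survive both the DQer and stricter rebuilding. In such a map, contigs with roughly 20% or more questionable (Q) clones deserve early inspection against independent anchors. Here, however, every starting contig already aligns to one interval throughout. That answers the question a Q ranking would raise, and only the later joins remain untested.

1. List all merges with their cutoffs, loosest first. Those joins have the least fingerprint support.
2. Look up the reference intervals of both partners in every merge. The alignments already exist, so a script can cover the whole list cheaply.
3. Use only clones whose ends map unambiguously, in consistent orientation, within about twice the mean insert length. Doubtful placements can make a sound join look wrong.
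4. Accept merges whose joined ends overlap or adjoin on the reference. Partners covering the same interval may represent the two haplotypes, which is not chimerism.
5. Undo a merge when at least two clones anchor to one chromosome and at least two others to another. Examine distant clusters on the same chromosome too, because that rule misses them.
6. If a lone clone disagrees, remove it and retain the contig. One stray placement does not establish a false join.
7. Confirm that each edited contig maps to one region, and log the change so that it can be traced. Leave consistently anchored contigs intact whatever their Q count.

Experience with the sources of false joins differs among laboratories. Check the outcome on this map by rerunning the placement script on the release version.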